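A rule fitted to typical successes will throw away the atypical ones. Search bacterial extracts for proteins that bind a signalling nucleotide, and real binders may land just beneath your threshold, probably because other proteins add background. Examine only the hits, and you never learn that.

Or count cell clones by sequencing, keeping only reads that closely match the reference. Your biggest clone can disappear, possibly because its sequence differs at that spot. Either way, the rejects get no second hearing.

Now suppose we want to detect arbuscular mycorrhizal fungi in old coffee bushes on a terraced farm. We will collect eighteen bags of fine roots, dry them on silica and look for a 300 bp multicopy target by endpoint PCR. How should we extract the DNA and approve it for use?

Approval is a gate ahead of the experiment, and gates built on appearances exclude unusual things that work. Make absorbance ratios your threshold, and amplifiable root extracts become your missing binders and clones. You would order eighteen unnecessary re-extractions.

What you can't deduce is which preps work. The evidence is modest, but soil-kit extracts give the band with A260/280 near 1.1 and A260/230 near 0.3, while CTAB extracts can fail with slightly better ratios.

So put about 250 mg through a soil kit with inhibitor removal. Dilute to a nominal 20 ng/µL, even though your reading is probably inflated. Try 2 µL in a 25 µL reaction, and approve whatever gives a distinct 300 bp band while the no-template control stays blank.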